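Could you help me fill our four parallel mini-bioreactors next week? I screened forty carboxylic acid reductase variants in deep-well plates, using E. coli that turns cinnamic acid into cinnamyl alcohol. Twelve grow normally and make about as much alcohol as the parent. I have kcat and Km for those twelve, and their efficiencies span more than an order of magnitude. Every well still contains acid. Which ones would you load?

Most people would first load the fastest enzymes to use up that acid. However, your reductase makes cinnamaldehyde, which is reactive. At bioreactor flux it may form faster than it is cleared, injuring cells and being oxidized back to acid. Plates running at lower flux can conceal this, so a far weaker enzyme can look ordinary there and still win in a reactor.

Keep all twelve eligible, whatever acid they leave. Compute v = kcat × S/(Km + S) relative to the parent over plausible substrate levels S, and compare kcat/Km because the intracellular level is uncertain. Then load the parent, the best plate producer, the slowest of the twelve, and the variant that fills the widest remaining gap in activity. Protect the slow variant's place, since an ordinary ranking would drop it.

Sample alcohol, acid, biomass, and ideally aldehyde throughout. Better growth and conversion at lower activity suggest overload. The evidence for slow variants is limited, so check independently by lowering the parent's expression. Repeat the winner and try it in fed-batch before mutating further.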